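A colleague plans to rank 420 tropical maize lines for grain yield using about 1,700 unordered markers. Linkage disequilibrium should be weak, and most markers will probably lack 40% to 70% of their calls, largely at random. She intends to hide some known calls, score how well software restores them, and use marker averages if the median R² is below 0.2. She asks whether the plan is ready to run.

The R² cutoff should go. Multivariate imputation gains most over averages when missingness is heavy, which is also when hidden calls are restored worst. In maize like this, random forest can have a median R² near zero and still predict yield about 30% more accurately, although the gain varies by panel. Her rule would throw that away.

She should keep markers up to 70% missing, start from averages, and iteratively refill each marker by random forest regression on the others, without phenotypes. Those continuous values should go into the yield model even if recovery looks dismal.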